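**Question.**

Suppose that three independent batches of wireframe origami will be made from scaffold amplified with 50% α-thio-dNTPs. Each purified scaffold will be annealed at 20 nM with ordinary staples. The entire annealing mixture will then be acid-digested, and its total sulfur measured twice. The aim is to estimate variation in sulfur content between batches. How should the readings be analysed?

**Model answer.** Such heavy modification suggests an overshoot, in which more input gives less functional product. Excess auxin receptor in yeast, for example, can worsen the protein depletion that it normally drives. Here, 50% lies well above the 15–20% that best preserves particles in serum, and poor folding is likely.

However, misfolding can bias only a measurement that depends on structure. The whole mixture is digested, so every sulfur atom counts, whatever shape its strand had. Proceed normally: subtract the blank, average each pair of readings, and report the mean and standard deviation of the three batch values, using the duplicates to estimate measurement error.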